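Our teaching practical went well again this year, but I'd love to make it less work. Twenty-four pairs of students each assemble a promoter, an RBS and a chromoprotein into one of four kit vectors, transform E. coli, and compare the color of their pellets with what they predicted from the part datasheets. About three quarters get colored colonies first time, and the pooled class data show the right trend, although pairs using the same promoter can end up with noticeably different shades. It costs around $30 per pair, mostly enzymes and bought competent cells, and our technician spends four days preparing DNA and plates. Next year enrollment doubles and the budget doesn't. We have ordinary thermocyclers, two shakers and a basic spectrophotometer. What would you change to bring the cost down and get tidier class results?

I'd make your own competent cells and shrink the assemblies, since those are your main costs. Together they should bring you near half the price per pair.

- Prepare one batch of cells by the Inoue method, or calcium chloride if you can't grow them cool, and store 50 µL aliquots at minus 80°C. Test with a real assembly beforehand, aiming for at least 10 million colonies per µg of control plasmid. Without that freezer, make calcium chloride cells the day before.
- Cut reactions to 5 µL, supplied as aliquoted master mix so students pipette nothing below 1 µL.
- Midiprep each part once, normalize the concentrations and freeze several years' worth of aliquots, which saves the most technician time.
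- Use one vector for everyone. Your four may differ in copy number or in the assembly scar just upstream of the promoter. RNA polymerase contacts that DNA, so a different scar can shift a short promoter's strength, sometimes tenfold, and even change which promoter is stronger. Either could explain much of the shade variation, so first compare the maps and sort this year's results by vector and RBS. Keep the vector that best matches the datasheet predictions.
- Standardize growth and pellet size. Use the same medium, volume and roughly 24 hours of growth, then pellet equal OD units, measured at 700 nm because some chromoproteins absorb at 600. Refrigerate overnight to let the color develop.

For scoring, photograph all pellets together on white card and measure them in ImageJ. Pilot the new protocol with a few reactions before term, and keep verified strains as color standards and as backups for pairs without colonies.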